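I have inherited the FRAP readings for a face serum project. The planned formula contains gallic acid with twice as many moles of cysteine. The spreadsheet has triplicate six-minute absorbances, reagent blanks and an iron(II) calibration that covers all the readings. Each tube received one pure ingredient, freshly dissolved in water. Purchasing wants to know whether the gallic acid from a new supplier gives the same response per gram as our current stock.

Normally I would convert absorbance straight to iron(II) equivalents, which misleads when a phenol shares its tube with a small thiol. Twofold cysteine, nearly silent alone, can roughly double gallic acid's signal. That would call for mercury(II) masking to isolate the phenol, or CUPRAC for an additive total.

But these tubes each held one ingredient, so the cysteine never met the gallic acid. There is nothing to mask. I'll subtract the blanks, apply the calibration and dilution factors, divide by mass, and compare suppliers against the replicate scatter.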